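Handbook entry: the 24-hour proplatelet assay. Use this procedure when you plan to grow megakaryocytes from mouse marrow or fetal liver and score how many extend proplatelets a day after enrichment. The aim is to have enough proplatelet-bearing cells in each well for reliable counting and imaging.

1. Mature the cells with serum and thrombopoietin, then enrich them on a density gradient to concentrate mature megakaryocytes.
2. Plate them serum-free for 24 hours. In some cultures at least, more form proplatelets this way, even marrow cells without hirudin.
3. Because labs report different outcomes, run your usual medium alongside for three independent preparations, matching density and thrombopoietin.
4. Count proplatelet-bearing and total live megakaryocytes, since losing round cells inflates percentages.
5. If number and percentage both rise with acceptable viability, standardise on serum-free medium. Otherwise, retain your usual one.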